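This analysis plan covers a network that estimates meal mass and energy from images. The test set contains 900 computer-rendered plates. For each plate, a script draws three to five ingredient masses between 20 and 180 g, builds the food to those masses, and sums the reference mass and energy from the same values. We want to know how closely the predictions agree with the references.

When references are summed from weights that people recorded, a few gross entry mistakes can inflate errors and agreement limits, which calls for an audit and for scoring against original and corrected labels. Here, the same bounded values generate both image and label, so there is no recording step to go wrong. We will therefore score once, using all plates as labelled. With d as prediction minus reference, we will report mean(|d|), that error as a percentage of the reference mean, and Bland–Altman limits of mean(d) ± 1.96 × SD(d).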